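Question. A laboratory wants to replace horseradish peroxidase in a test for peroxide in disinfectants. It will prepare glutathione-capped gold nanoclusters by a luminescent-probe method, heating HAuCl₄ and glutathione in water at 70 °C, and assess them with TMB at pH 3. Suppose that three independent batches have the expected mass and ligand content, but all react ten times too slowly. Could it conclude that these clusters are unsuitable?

Model answer. The conclusion would judge a whole class of material from one preparation, developed with a different aim. Such a preparation may lie far from the best conditions for the new use. Repeating it reproduces any handicap, and checks of composition need not detect differences in function.

In this case all three batches would have formed at about pH 2, the natural acidity of the probe recipe. Clusters formed at pH 10 have similar mass and ligand content, yet oxidize TMB roughly 30 times faster, for reasons that remain unproven. A tenfold shortfall lies within that margin, so the laboratory might discard a workable replacement. It could conclude only that acid-grown clusters are too slow. Success with base-grown ones isn't guaranteed, since gains in a finished test can be smaller.

Before deciding, it should repeat the synthesis at 2 mM gold and 3 mM glutathione, adding seven equivalents of NaOH per gold and verifying a pH of about 10 before the 24 hours of heating. It should then compare purified base-grown and unadjusted clusters at equal gold concentration, at the peroxide levels the test will meet, using blank-subtracted initial slopes at 652 nm. Only the synthesis should become alkaline, with the TMB reaction remaining at pH 3.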